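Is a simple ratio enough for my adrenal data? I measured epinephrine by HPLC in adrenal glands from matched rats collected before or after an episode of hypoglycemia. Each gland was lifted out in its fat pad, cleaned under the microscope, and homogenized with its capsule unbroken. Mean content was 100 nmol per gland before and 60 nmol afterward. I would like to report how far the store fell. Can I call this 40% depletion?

Best answer: Yes. Use depletion = 1 − (content after / content before), which gives 1 − 60/100 = 0.40, or 40%.

That calculation misleads when a hormone sits in a small region that gets left behind during dissection, particularly if this happens more at one stage. In crab pericardial organs, losing the fragile bars that hold ecdysis-triggering hormone can imitate about 95% depletion, while an evenly spread peptide barely changes. Such tissue needs anatomical scoring and a recovery control that shares the hormone's location.

Your glands all reached the homogenizer with their capsules unbroken. Epinephrine is concentrated in the medulla, which lies inside the cortex and capsule, so you recovered the whole store in both groups. You have no need for a trimming experiment or a regional marker.

Report the amounts per gland and the 40% decrease with a confidence interval, treating the rat as the unit of replication. Describe it as net depletion, since content reflects synthesis as well as secretion.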